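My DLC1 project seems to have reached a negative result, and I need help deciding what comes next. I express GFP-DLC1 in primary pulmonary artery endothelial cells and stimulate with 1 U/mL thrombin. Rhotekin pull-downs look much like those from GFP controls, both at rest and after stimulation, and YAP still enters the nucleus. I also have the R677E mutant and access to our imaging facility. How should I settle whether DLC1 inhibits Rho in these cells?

Measure Rho at the basal membrane before calling this negative. DLC1 can block activation there while total RhoA-GTP is preserved, and thrombin can still move YAP when DLC1 is active.

1. Coexpress dT-2xrGBD, a fluorescent sensor that binds endogenous Rho-GTP, with GFP, GFP-DLC1 or GFP-DLC1-R677E. Retain both controls, as the dead mutant can be dominant negative.
2. Plate at equal density on fibronectin-coated glass. Use the least sensor that gives a clear control response.
3. Book a total internal reflection fluorescence (TIRF) microscope, lock the focus and hold the angle constant. This matters most, because the sensor changes location without getting brighter. Include GFP-negative neighbors as internal controls.
4. Collect a frame every 10 seconds for 3 minutes, add thrombin, and continue for 12 minutes.
5. Track each footprint, and check a vehicle addition and an inert membrane marker, since contraction or detachment can alter intensity.
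6. Calculate F(t)/F0, the background-subtracted footprint mean divided by its own average before thrombin. Fix the comparison time in advance at about 2 minutes.
7. Perform at least three independent experiments. Expect controls to rise by roughly half, but that estimate rests on little evidence, so choose cell numbers from your own pilot.
8. Assess resting activity separately, because normalization erases it. Look for fewer stress fibers and focal adhesions, weaker traction or less phospho-cofilin. Phospho-myosin light chain may stay unchanged.
9. Repeat the pull-down in parallel and blot total RhoA, which can vary between constructs.

A flat DLC1 trace, with both controls rising and bulk activation intact, supports local inhibition that requires GAP activity. Describe it as inhibition of basal Rho under overexpression. The sensor cannot tell Rho isoforms apart, and the result does not place the action at adhesions, because the cytoplasmic GAP domain alone can also produce it.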